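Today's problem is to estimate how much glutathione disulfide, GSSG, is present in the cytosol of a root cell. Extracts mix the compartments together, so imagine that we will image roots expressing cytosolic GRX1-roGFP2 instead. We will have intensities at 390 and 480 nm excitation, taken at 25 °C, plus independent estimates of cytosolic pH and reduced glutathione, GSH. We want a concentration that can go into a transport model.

Work backward from the answer. GSSG depends exponentially on the absolute potential, and 10 mV changes it about twofold. Now, most people would take the sensor's midpoint as −280 mV, which is adequate for free roGFP2. But purified GRX1-roGFP2 titrates roughly 10 mV more negative. If it behaves that way in cells, the borrowed number doubles your GSSG. That remains an open question, since the shift might be a bias of the titration. Measuring your own midpoint is a practical response, though it has not been shown to improve accuracy in cells.

First, put your exact fusion and free roGFP2 through parallel DTT redox series, degassed and at pH 7.0, for 2–3 hours. Each buffer's potential is −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV.

Second, turn each 390/480 ratio R into a degree of oxidation, using each protein's own endpoints: OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. The factor k is the 480 nm intensity when oxidized divided by that when reduced. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] for the midpoint.

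Third, challenge the titration. Run triplicates with oxygen strictly excluded, start from both reduced and oxidized protein, read at 3 hours and later, and repeat with fourfold stronger buffer at the same ratios. If the midpoints move, fix the assay. If they are stable and agree, take the shared value. If a stable gap exceeds the scatter, take the fusion's.

Fourth, get root endpoints separately with 10 mM DTT and 25 mM H₂O₂. Calculate E with your midpoint and subtract 59.16 × (pH − 7) mV. Near 10% or 90% oxidation, add a sensor with an overlapping range.

Finally, in molar units, [GSSG] = [GSH]² exp[(E − EG)/12.85], where EG = −240 − 59.16 × (pH − 7) mV. Give the modelers that concentration together with your midpoint and pH. If you cannot titrate, use −290 mV and allow an extra factor of about two either way.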